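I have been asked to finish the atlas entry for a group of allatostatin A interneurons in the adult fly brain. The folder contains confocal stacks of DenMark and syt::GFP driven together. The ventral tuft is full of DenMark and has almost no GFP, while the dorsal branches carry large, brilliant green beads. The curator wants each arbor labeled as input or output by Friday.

Before I type "input" for that tuft, I need to consider which vesicles the reporter is following. In a peptidergic cell, syt::GFP can travel mainly with dense-core vesicles. The dorsal beads may simply be peptide stores, so their brightness does not show that I could detect small clear-vesicle synapses ventrally.

I will cross in nsyb::GFP, stain for allatostatin A, and compare the regions, using single-cell clones to exclude overlapping neurons. If the tuft has nsyb::GFP puncta without peptide, it probably both receives and makes synapses. If both vesicle reporters are absent, input becomes a reasonable label. A disputed result needs serial-section immunogold electron microscopy, looking for clustered clear vesicles or a dense bar opposite a postsynaptic thickening.

The reporter bias is inferred from staining in one cell class, and some peptidergic brain neurons appear well polarized, so I cannot declare the tuft mixed either. On Friday, its entry will read "input likely, synaptic output unresolved."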